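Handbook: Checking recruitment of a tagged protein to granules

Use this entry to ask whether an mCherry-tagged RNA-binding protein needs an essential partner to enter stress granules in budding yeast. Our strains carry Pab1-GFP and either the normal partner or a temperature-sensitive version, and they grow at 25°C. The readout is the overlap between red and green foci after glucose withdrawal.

1. Inactivate the partner for about 10 minutes in prewarmed 37°C medium. A full hour can suppress the very granules you need for measuring overlap.
2. Withdraw glucose for 10 minutes, keeping cells warm to limit protein recovery, and image.
3. Verify that warmed wild type responds about as well as unwarmed wild type, because support for these timings is limited.
4. If granules are sparse, reduce heating. Extra starvation may let them disperse.
5. If recruitment persists, try an hour at 33°C and confirm inactivation, since some alleles survive brief shifts.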